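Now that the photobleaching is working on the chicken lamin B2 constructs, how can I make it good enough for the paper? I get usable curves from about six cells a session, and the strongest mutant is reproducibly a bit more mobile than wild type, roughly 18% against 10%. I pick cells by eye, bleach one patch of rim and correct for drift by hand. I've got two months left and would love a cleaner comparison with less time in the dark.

Keep the assay, and put your effort into matching expression, imaging several cells in parallel and automating the analysis. A reproducible 18% against 10% is a good start, but small recoveries are sensitive to drift, so that is where I'd tighten first.

- Choose cells by a written rule, using a fixed window of low to moderate intensity, a smooth rim and no aggregates. Code the dishes and keep the time after transfection constant.

- Let the dish settle on the warm stage for 30 minutes and use hardware autofocus if available. Otherwise, take three to five z-slices and open the pinhole to about two Airy units.

- Mark six to ten positions, then bleach and revisit them automatically. Take three prebleach frames, bleach a fixed 2 to 3 µm stretch by 70 to 80%, and capture the first postbleach frame before moving. Lamin B exchanges slowly, so imaging every one to two minutes is usually enough, but check against your current curves. Without a motorised stage, bleach several nuclei in one field.

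- Register with rigid-body alignment in Fiji, using StackReg for example. Subtract background, divide by unbleached rim, and scale prebleach to one and the first postbleach frame to zero. Test the macro on your existing movies.

- Run a fixed sample once to measure how much apparent recovery comes from drift or fluorophore behaviour.

- If your constructs have intact CaaX, change its cysteine to serine in wild type and the strongest mutant now. The farnesyl anchor can restrain a poorly assembling lamin, so removing it may widen the gap. That is uncertain for B2, so pilot the pair, comparing localisation and recovery in like compartments, with faster frames away from the rim. Test any other mutant this way before calling it unaffected.

Aim for 10 to 15 cells per construct in each of four or five independent transfections, always with the matching wild type on the same day. Report recovery at one preset time, calling it a mobile fraction only if the curves plateau. Plot every cell with the daily means overlaid, and run a paired test on those means, giving the confidence interval.

Allow one week for setup and four for collection, cloning alongside, leaving three for figures and repeats. If automation isn't working after that first week, carry on manually with just wild type and the strongest mutant. Eight sessions split between them would still give 24 cells each.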